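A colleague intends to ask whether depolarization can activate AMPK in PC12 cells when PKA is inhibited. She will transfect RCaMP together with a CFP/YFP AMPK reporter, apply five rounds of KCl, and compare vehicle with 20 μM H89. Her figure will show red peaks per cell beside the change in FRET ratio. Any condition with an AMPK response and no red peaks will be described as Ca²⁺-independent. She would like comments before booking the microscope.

The vehicle comparison is sound, but the rule for interpreting it needs changing. In MIN6 cells pulsed with KCl, this dose of H89 removes the RCaMP response while Ca²⁺ spikes carry on, probably because the remaining spikes are too small for RCaMP's affinity. Her rule would turn the same behaviour in PC12 cells into a false claim of Ca²⁺ independence.

She should begin with her planned comparison, keeping the pulses identical. If RCaMP shows a spike at every pulse under H89, it has settled whether spikes occur. If the trace goes flat, she should continue as follows.

1. Transfect parallel PC12 cultures with RCaMP and the high-affinity indicator YC-Nano50. This is the addition that matters most. Omit the AMPK reporter, whose CFP and YFP signals would mix with those of YC-Nano50.
2. Give these cultures the same five rounds of KCl as the reporter cultures, matching concentration, duration and washes, in both vehicle and H89.
3. Apply H89 ahead of the first round and restore it after each washout, so that later rounds are still drug-treated.
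4. Check that both indicators follow the pulses in vehicle, which shows that the stimulus and sensors work.
5. Record exchanges of buffer alone to see how much signal the handling produces.
6. Take the spike count from YC-Nano50. Accept rises that coincide with KCl, reverse on washing, and exceed the buffer signal.

If neither indicator moves under H89, she should make sure YC-Nano50 is not saturated at rest, for example by showing that ionomycin with Ca²⁺ still raises its ratio, and then report no detectable spikes. If only YC-Nano50 moves, she should report continuing spikes in parallel cells, make no claim about their amplitude, and remove "Ca²⁺-independent" from the figure.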